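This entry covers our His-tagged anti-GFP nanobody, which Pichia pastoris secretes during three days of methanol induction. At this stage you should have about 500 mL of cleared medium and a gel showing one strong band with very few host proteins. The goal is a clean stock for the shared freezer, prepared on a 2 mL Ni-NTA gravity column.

Include a wash with the detergent lauryldimethylamine N-oxide (LDAO). Protein from these cultures can carry a yellow pigment even when the gel looks clean. Because it sticks to the protein itself, it survives imidazole washes and even 1 M NaCl.

The base buffer is 20 mM Tris, 150 mM NaCl, pH 8.0.

1. Dialyze the medium against PBS and load it. Dialysis allows efficient binding.
2. Wash with 20 column volumes (40 mL) of base buffer containing 20 mM imidazole to remove weakly bound proteins.
3. **Wash with 20 column volumes (40 mL) of base buffer containing 1% LDAO.** This releases the pigment while the nanobody stays bound. Do not substitute Triton X-100, which leaves the color in place.
4. Wash with 30 column volumes (60 mL) of base buffer alone to clear the detergent.
5. Elute with base buffer containing 300 mM imidazole, which displaces the His tag.
6. Record a full absorbance spectrum against elution buffer. Pigment gives a broad peak near 400 nm. A clean stock is colorless, with no detectable absorbance from 350 to 500 nm.

Expect little protein loss, but remember that experience is limited to a few related nanobody fusions on Ni-NTA. For each new construct, first purify small portions with and without LDAO. Compare their spectra at matched protein concentrations, compare their activity, and run the detergent wash on a gel to look for lost protein. Omit the wash if the untreated eluate has no pigment absorbance.

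If activity drops, try 0.1–0.5% LDAO and repeat the spectrum, since weaker washes may not work. If LDAO is unsuitable, try hydrophobic interaction chromatography, or cation exchange if the protein tolerates a pH below its isoelectric point. Measure residual LDAO before any detergent-sensitive application.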